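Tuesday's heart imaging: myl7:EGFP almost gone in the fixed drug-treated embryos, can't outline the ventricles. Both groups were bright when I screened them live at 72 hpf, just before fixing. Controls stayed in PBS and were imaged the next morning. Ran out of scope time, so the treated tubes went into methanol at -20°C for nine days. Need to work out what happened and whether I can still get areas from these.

The methanol almost certainly did it, since it denatures EGFP. Both groups were bright before fixing, so a drug effect on expression is unlikely. The protein should still be there, and I can probably recover outlines by immunostaining, trying a few embryos first.

- I'll rehydrate through 75%, 50% and 25% methanol into PBS with 0.1% Tween, five minutes each, and check for signal, though I don't expect much back.
- After blocking for an hour in 5% serum with 0.5% Triton, I'll use polyclonal anti-GFP at 1:500 overnight at 4°C, wash well, and add a red or far-red secondary.
- If that's weak, MF20 labels myocardium independently of GFP and tolerates methanol. Adding the atrial marker S46 helps separate the chambers.

The catch is shrinkage. Only the treated embryos saw methanol, so smaller ventricles could be an artifact. If I still have the controls, I'll give them nine days in methanol too, then stain both groups together and measure blind in the same orientation. Comparing those controls with their original images will show roughly how much processing changes area.

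If the controls are gone, these areas are only preliminary and I need a repeat. Next time I run out of scope time, both groups stay in PBS at 4°C in the dark.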